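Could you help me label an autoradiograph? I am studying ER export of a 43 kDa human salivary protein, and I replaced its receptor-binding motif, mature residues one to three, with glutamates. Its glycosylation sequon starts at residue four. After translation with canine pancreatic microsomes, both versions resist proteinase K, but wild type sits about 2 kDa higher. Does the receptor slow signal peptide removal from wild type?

The natural first move is to label the upper band uncleaved, but both may be cleaved. Acidic residues just before an intact sequon can prevent glycosylation, whereas wild type can gain its glycan despite receptor binding alongside. Make asparagine-to-glutamine versions of both, plus an uncleavable glycan-free standard, and compare protected bands on a long gel. If your mutant matches both cleavable standards, below wild type, it is cleaved but unglycosylated. Endo H should then lower only wild type. Outcomes differ among mutants and laboratories, so run that digest before labeling anything.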